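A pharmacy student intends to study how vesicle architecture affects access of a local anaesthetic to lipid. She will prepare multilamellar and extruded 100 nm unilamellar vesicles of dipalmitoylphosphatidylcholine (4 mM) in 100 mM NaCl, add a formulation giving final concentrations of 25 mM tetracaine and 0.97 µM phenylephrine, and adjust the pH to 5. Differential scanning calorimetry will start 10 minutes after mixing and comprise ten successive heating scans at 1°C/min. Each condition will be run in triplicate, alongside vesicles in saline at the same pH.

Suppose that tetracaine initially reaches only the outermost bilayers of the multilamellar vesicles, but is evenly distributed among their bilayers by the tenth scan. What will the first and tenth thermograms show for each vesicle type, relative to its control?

Let's follow the tetracaine from the water. At pH 5 it is almost entirely cationic, but still enters bilayers, favouring fluid over gel lipid and so lowering and broadening the melting transition. Could the inner bilayers eventually drain the supply? Even one drug molecule per two lipids removes only 2 of our 25 mM, so both preparations see similar free concentrations.

Next, could it carry lipid away into micelles? Tetracaine is a surfactant, but wholesale solubilisation should require concentrations nearer its micellar threshold, roughly 60 mM or more in saline. We therefore expect perturbed bilayers that still melt.

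Now we reach the calorimeter, which counts all the lipid, including whatever the drug hasn't reached. Initially, that is most of the multilamellar lipid. Every unilamellar bilayer, however, contacts the drug immediately. Its inner leaflet might lag, but the leaflets melt largely together, so that should give at most a shoulder or small early drift.

On scan one, we therefore expect the multilamellar sample to show a substantial sharp peak near its control's 41°C, plus a smaller, broader component at lower temperature from the outer bilayers. The unilamellar sample should already show one depressed, broadened transition relative to its own control. By scan ten, the unshifted multilamellar peak should be gone, along with any remaining pretransition near 35°C, leaving one depressed transition. The unilamellar trace should have changed little, so both now melt at similar lowered temperatures, while the controls stay near 41°C.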